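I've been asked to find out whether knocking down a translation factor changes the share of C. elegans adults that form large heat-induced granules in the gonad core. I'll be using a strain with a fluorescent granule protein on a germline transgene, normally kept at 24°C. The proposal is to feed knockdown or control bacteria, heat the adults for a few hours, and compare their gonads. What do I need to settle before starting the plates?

The routine choice would be to stay at 24°C to limit silencing, but that can remove the response I'm supposed to measure. After three hours at 31°C, large core granules form in about 90% of one-day-old adults reared at 20°C and under 10% of those reared at 24°C. With controls that low, I couldn't recognize a reduction.

The change is probably local to the core, given that somatic hsp-16.2 still comes on normally and oocytes can still assemble granules. I mustn't take either as proof that my assay works.

My default procedure will be as follows.

1. I'll rear both feeding groups at 20°C from hatching. To be cautious, I'll avoid warm interludes and won't substitute a late transfer.
2. I'll confirm that the marker is visible at that temperature.
3. I'll put one-day-old adults on sealed, seeded plates in a 31°C bath for three hours, leaving some from each group at 20°C.
4. I'll image without delay, since the granules disappear within about four hours at 20°C.
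5. I'll score coded images for large, small or absent core granules, listing oocytes separately.
6. If control oocytes respond without their cores, I'll check the temperature history and the genotype, because tiar-1 loss looks the same.

The awkward possibility is that this transgene fades at 20°C, forcing me to get another strain. Before paying that price, I'd rear siblings at both temperatures, shock about 30 stage-matched adults from each, and score them blind beside unstressed controls. I could stain both sets for CGH-1 if fluorescence were too faint.

If both sets mostly make large granules, I can reasonably keep growing this strain warm. If only the cooler set does, as I expect, I'll run the knockdown at 20°C with a TIAR-1::GFP knock-in or CGH-1 staining.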